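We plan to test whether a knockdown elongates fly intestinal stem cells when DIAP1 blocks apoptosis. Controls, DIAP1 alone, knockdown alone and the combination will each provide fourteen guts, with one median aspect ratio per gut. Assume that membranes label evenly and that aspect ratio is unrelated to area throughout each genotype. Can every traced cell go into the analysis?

Treating neighbouring cells as independent would be a concern, but each gut yields only one value. The other question is whether pooling lets an incidental trait tilt the score towards one group. Unequal visibility probably does this in perception tests, making one rule for sorting flashed pictures seem better processed than another.

Size is the candidate here. DIAP1 alone can enlarge these cells, and larger cells are more convoluted, so convolution ordinarily needs comparing at similar areas. That bias requires the score to vary with area, however, and this experiment's aspect ratio does not. Extra large cells will not push the medians either way.

Include every traced cell. Apply Mann–Whitney tests to the gut medians, setting the combination against DIAP1 alone to see whether elongation persists, and against knockdown alone to see whether it lessens.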